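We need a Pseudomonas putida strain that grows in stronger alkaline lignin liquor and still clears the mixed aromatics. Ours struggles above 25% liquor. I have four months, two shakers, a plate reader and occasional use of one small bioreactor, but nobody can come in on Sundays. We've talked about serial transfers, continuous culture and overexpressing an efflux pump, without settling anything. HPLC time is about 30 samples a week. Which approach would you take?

I'd use serial transfers, which give you parallel lines and need no knowledge of the toxic mechanism. Continuous culture would be attractive with a dedicated reactor, and an efflux pump only if you had evidence that efflux is limiting.

Run six lines at 30 °C and 200 rpm, with 20 mL in 125 mL flasks. Start at 20% liquor in buffered minimal salts with ammonium, at pH 7 and without glucose. Transfer 1 to 2% on Monday, Wednesday and Friday, raising the liquor by five percentage points after two good passages. Keep a backup at the previous strength and freeze weekly.

In the first week, test the parent in 20% liquor with sodium salts added to match the conductivity of 50%. If it struggles, desalting may gain you more than evolution will.

The main risk is selecting cells that live on acetate and leave the aromatics. Spend about 12 HPLC samples weekly on endpoints, plus a few uninoculated controls, and only advance lines that still clear them. If clearance slips, lengthen the passages. Wash cells before reading OD, because the liquor's colour changes.

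Stop at about week 11, screen ten colonies per line in the plate reader, and check the best by HPLC after a few passages without liquor. Save the bioreactor for confirming your winner against the parent.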